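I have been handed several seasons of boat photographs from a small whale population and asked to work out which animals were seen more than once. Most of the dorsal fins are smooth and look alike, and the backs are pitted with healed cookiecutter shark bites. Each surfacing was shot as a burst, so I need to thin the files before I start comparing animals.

My first instinct is to keep only close, side-on shots of the whole fin. But that rule protects fin outlines, and I will mostly be matching pits. A depression can show better obliquely, probably through shading, so I could throw away a resighting and enter one whale twice.

I will keep anything with readable detail, however angled or distant, with or without a fin, along with clear shots of unmarked animals. After sorting by surfacing and individual, I will choose the best frame of each body region from each side and angle.

For scars, I will add just focus (1 excellent, 4 moderate, 9 poor) and contrast (1 ideal, 3 reasonable, 9 poor). Up to 4 is excellent, 5–7 good, 10 fair, and 12 or more poor. Angle and fin visibility belong in a separate fin grade. Each match needs a colleague's agreement, a conspicuous feature, and multiple body marks if the fin is plain.

The oblique benefit has not been measured, so I will match one batch with and without those frames and count the extra confirmed matches.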